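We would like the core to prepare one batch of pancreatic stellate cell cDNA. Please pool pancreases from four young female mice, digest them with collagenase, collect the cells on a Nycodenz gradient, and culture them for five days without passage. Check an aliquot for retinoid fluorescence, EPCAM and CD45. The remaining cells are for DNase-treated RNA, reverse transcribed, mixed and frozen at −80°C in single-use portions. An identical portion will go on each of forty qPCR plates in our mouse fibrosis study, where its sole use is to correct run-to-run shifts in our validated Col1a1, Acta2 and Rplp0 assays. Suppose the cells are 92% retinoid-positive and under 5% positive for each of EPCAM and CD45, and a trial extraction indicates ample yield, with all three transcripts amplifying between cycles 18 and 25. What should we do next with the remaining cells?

Five days in culture leaves pancreatic stellate cells partway between quiescence and full activation. They can retain retinoid while increasing Acta2 and Col1a1, so this batch would be an uncertain reference for either state. Its only job, however, is to put the same amount of each template on every plate. A shift in its quantification cycle then reveals a shift in the run, whatever the biological state of the cells that supplied it.

The same reasoning limits the importance of purity and donor choice. A few epithelial cells or leukocytes will contribute some RNA, especially Rplp0, but mixing makes their contribution identical in every portion. Pooling four young females would restrict a claim about sex, age or variation between animals, and no such claim rests on this material. Further sorting would sacrifice cells without improving the correction.

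Transcript abundance matters more directly. A barely activated culture might contain so little Col1a1 or Acta2 that sampling noise would be passed on to every corrected result. Amplification between cycles 18 and 25 puts all three targets comfortably clear of that problem. Pancreatic ribonucleases are another reasonable concern, but these cells have been separated from most acinar tissue and cultured, and the trial shows that they yield ample amplifiable material. The study samples may amplify at other cycles, which is acceptable within the working range of validated assays, provided each assay is corrected separately.

What could make the portions differ over forty plates? Separate reverse transcriptions could, but the cDNA is mixed before it is divided. Repeated thawing could, but each portion is used once, and cDNA is stable at −80°C over the likely span of such a study. Growing the cells longer would add time and a risk of losing the culture when the yield is already sufficient.

The evidence supports proceeding with high confidence. The remaining cells should be harvested now for DNase-treated RNA, and the cDNA prepared, mixed and frozen as proposed, with some portions beyond the forty to cover repeated plates.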